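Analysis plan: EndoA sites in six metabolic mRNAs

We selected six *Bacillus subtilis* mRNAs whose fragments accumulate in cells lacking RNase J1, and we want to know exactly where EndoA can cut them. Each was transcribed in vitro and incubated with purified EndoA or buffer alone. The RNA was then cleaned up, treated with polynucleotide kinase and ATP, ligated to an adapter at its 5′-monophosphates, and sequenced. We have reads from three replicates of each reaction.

The usual approach places a cut immediately before each peak of read starts. Its weakness is that a ligatable end need not be the original one. Inside J1-deficient cells, an unidentified activity takes two nucleotides off EndoA's 5′-hydroxyl products and leaves a monophosphate, so the peak falls 2 nt beyond the true start.

Our RNA was synthesized and cleaved with purified components, so it never met that cellular activity. The kinase made the original ends ligatable without shortening them. The usual reading is therefore correct, and we will proceed as follows.

1. We will remove adapter sequence, align reads to the six templates, and count the first transcript nucleotide of each read. Counts will be scaled to reads per million mapped reads.
2. Local background will be the 90% winsorized mean over the next 50 nt, leaving out the first two. This means capping values at the window's 5th and 95th percentiles before averaging.
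3. We will begin with positions exceeding 7.5 times background and 10 reads per million. Because six templates give much deeper coverage than a transcriptome, we will review these cutoffs against the buffer controls.
4. We will retain peaks found in all three enzyme reactions and absent from the controls. This excludes transcript starts and breaks caused by handling.
5. Each retained position will be designated +1, and the cleaved bond will be recorded between it and the preceding nucleotide, with no coordinate adjustment.
6. We will align the flanking regions on those bonds and check for the EndoA recognition motif. Nearby peaks will be evaluated individually as possible separate cuts.

The final table will list the transcript, bond, peak ratio, and motif match for each site. It will describe where the enzyme can cut naked RNA, since ribosomes and other bound proteins may alter access in living cells.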